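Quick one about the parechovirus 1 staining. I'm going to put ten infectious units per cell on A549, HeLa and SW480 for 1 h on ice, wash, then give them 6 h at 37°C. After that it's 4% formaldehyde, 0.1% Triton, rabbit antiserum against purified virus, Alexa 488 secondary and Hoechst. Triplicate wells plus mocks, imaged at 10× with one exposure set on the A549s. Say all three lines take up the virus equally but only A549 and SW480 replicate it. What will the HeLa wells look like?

Antiserum against purified virus recognises capsid protein, whether it arrived in the inoculum or was made in the cell. The signal therefore depends on how much capsid each cell holds. Ten infectious units may mean hundreds to thousands of physical particles, so I'd consider whether the input alone could make HeLa look infected. However, only some of those particles bind and survive the wash, and they end up in small endosomal spots. By 6 h, a replicating cell has made orders of magnitude more capsid protein, spread throughout its cytoplasm. An exposure set on those bright A549 cells will leave the input signal close to background, especially at 10×.

The HeLa wells will look essentially like the mocks, with normal Hoechst-stained nuclei and little or no green, at most a faint speckle if you stretch the contrast. A549 and SW480 will show many cells with bright green cytoplasm. The dark HeLa wells will reflect their lack of replication, even though they took up just as much virus.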